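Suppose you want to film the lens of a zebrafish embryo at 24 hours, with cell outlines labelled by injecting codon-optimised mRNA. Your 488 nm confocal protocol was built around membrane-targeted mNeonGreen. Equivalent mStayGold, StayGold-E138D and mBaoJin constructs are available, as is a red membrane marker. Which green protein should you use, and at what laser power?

Signal is roughly power multiplied by the construct's brightness in the embryo, so equal signal requires new power = old power ÷ relative brightness. To obtain that brightness, co-inject the red marker to cancel injection volume, image at identical settings, and divide each candidate's background-subtracted green-to-red ratio by mNeonGreen's. Expect about one for mStayGold, a half for E138D, and less than one for mBaoJin. Hence mStayGold needs unchanged power and E138D double, and turning the laser down loses signal with all three. Each bleaches more slowly than mNeonGreen at equal power, so film with mStayGold at your existing setting.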